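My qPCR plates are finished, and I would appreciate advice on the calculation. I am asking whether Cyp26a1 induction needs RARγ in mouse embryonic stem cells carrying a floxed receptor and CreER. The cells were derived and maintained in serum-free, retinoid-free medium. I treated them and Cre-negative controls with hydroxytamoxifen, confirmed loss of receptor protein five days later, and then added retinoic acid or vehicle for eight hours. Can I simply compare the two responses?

Yes, you can. The time to worry is when cells or animals receive the ligand before losing the receptor. Previously induced expression may then survive deletion and be mistaken for compensation, so the ligand has to be withdrawn first and restored afterward. Your medium contained no retinoids, and the receptor was gone before the first dose. That source of leftover expression is absent.

Normalize Cyp26a1 to reference genes that are stable under treatment, and convert each value to a linear quantity using 2^(−ΔCt), provided amplification efficiencies are near 100%. Average technical replicates. Within each genotype, subtract vehicle expression from treated expression to obtain the response. The fraction requiring RARγ is 1 − (knockout response / control response). Calculate it for each independent experiment and report the mean with its uncertainty.

Check that vehicle values are low and that controls respond strongly. Any increase in the knockout cultures is new induction. It could come from other retinoic acid receptors, although you should rule out a small undeleted population before saying so.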